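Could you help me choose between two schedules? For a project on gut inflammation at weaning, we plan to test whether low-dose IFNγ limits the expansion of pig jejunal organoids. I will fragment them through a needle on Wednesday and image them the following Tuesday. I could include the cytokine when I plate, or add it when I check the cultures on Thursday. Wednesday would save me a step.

Choose Thursday. Plate in normal medium, count the fragments, and add IFNγ or vehicle a fixed 24 hours later. On Tuesday, record organoid size and viable organoids per fragment separately.

Mechanically split mouse small-intestinal organoids can fail to establish when they meet an otherwise tolerated dose straight away, and the loss resembles poor growth. Pig cultures may or may not share that sensitivity, but Wednesday dosing would mix establishment with expansion regardless. Although the one-day gap is unproven in pig, it is a cheap precaution, so take the extra step.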